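An RNA hairpin with no gene to silence can still activate the energy sensor AMPK in fly neurons, possibly by occupying the silencing machinery. If the control flies express no hairpin at all, that rise gets blamed on whichever gene the experimenter was targeting.

Biochemists meet something similar with a shortened form of HUWE1, an enzyme that tags proteins with ubiquitin. Its reaction can depend on adding a ubiquitin carrier even when that carrier is unable to carry any. How it helps is unknown, but leaving it out makes it look chemically active.

Both controls take away an entire thing to test one of its properties.

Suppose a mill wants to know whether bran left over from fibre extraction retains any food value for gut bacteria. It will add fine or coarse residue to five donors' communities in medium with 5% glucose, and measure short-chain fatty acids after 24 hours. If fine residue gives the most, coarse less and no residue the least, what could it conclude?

Food value is the property under test, like gene silencing or ubiquitin transfer, yet the control also lacks the solid itself. The mill could say that residue increases acid production, but might be finding nourishment where none remains.

Glass beads can produce that very ranking. They can modestly boost these acids even after a day in 5% glucose, possibly by giving bacteria places to settle. Findings vary between laboratories, so the mill needs its own test.

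It should add washed beads of matching sizes, at several masses up to 500 mg per 2 mL, to the same glucose medium and donors. Checking pH in sterile bead tubes guards against leached alkali. Since glass is an imperfect mimic, even a similar response at similar surface area would leave feeding unproven rather than disproven. A clearly larger response to residue would support feeding if the residue also raised acid production with only trace glucose, where sugar cannot swamp its food value.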